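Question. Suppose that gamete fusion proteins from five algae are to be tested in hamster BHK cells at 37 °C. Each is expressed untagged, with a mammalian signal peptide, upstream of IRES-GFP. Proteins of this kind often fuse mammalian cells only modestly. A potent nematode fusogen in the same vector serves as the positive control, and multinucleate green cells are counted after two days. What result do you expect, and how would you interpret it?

Model answer. The test proteins are likely to work near the detection limit, whereas the control that certifies their vector works far above it. In any such design, a modest loss of performance can erase the test signals and leave the control convincing.

The nematode protein should therefore fuse cells, while some algal proteins may not, and those blanks would be ambiguous. Among small fusogens, a downstream IRES-GFP cassette can abolish detectable fusion by weak members, despite an unaltered protein and green cells. Since the cause is unknown, extending this to gamete proteins is only a suspicion. If it holds, functional proteins would wrongly be said to need an algal partner.

To settle it, express each untagged ORF alone in the same backbone, with GFP in separate wells. Compare both formats at matched times, with empty vector and the positive control, counting syncytia by nuclear and F-actin staining. Activity calls should rest on the ORF expressed alone, before any tagging. Reproducible fusion only in that format would mean a fusogenic protein with construct-dependent detection.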